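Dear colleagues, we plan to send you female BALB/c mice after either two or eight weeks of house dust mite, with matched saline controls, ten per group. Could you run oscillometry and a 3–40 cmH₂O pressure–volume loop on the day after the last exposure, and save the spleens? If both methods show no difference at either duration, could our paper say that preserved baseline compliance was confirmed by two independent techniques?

Before counting those as two confirmations, consider what they have in common. Methods that begin from the same preset condition inherit whatever it conceals, so they can agree with each other and both miss a large change.

Both of yours start with air already in the lung, in an amount that the set pressure doesn't standardize. That probably accounts for their shared insensitivity, and taking one of them up to 40 cmH₂O doesn't cure it. You could easily collect null results at both durations and publish preserved compliance for lungs that have lost a third of it.

After either short or prolonged mite exposure, the deficit is roughly 3% by oscillometry and 6% by the partial loop, both too small to detect reliably with ten mice. By a full-range loop from degassed lungs it is roughly 35%. Your two nulls would justify saying only that those maneuvers detected no difference.

We suggest adding the full-range loop as the main endpoint, which requires no extra animals. It goes last because it is terminal. With the mouse deeply anesthetized, we give pure oxygen for about five minutes and seal the airway for about five. We then inflate slowly to 40 cmH₂O, deflate to −10, and fit the 3–7 cmH₂O stretch of the deflation limb. Please report all three compliances, each under its maneuver's name.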